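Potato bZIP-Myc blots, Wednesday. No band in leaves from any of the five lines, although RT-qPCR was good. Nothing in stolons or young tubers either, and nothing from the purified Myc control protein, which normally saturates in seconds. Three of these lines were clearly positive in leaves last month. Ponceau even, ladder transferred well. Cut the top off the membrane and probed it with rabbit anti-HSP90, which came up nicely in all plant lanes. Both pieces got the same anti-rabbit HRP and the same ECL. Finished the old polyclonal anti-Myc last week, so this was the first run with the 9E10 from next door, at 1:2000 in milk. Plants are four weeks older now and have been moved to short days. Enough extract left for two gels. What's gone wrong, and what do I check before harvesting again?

Your secondary doesn't match the new primary. 9E10 is a mouse monoclonal, so anti-rabbit HRP won't detect it. That explains why even the purified Myc control vanished while rabbit anti-HSP90 worked. This blot says nothing about plant age or short days, so don't harvest yet.

1. Reuse Wednesday's membrane. Wash the lower piece in TBST, rewetting it in methanol first if it is PVDF and has dried. There's no need to strip it.
2. Reblock in 5% milk and reapply 9E10 overnight at 4°C. Ask next door what form it is: purified antibody usually works at about 1 µg/mL, but hybridoma supernatant needs nearer 1:10 to 1:100.
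3. Wash, add anti-mouse IgG HRP at about 1:5000 for an hour, then wash and develop. Cover the control lane for long exposures.
4. If the control stays blank, spot some Myc protein onto nitrocellulose and test the antibody pair before spending extract. Include a spot of 9E10 itself. If only that spot lights up, the secondary works and the primary is the problem.
5. If the control returns but the plant lanes don't, run one gel with a rabbit polyclonal anti-Myc, ideally the one you used before. 9E10 can be less sensitive and is affected by the sequence around the tag. Include wild type and any of last month's positive extract, and save the last gel's worth at -80°C.

Only if the previously positive lines stay blank with the polyclonal would I suspect the plants. In that case, harvest young leaves at the same time after lights-on as last month, since protein levels can vary through the day, and extract directly into hot SDS buffer.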